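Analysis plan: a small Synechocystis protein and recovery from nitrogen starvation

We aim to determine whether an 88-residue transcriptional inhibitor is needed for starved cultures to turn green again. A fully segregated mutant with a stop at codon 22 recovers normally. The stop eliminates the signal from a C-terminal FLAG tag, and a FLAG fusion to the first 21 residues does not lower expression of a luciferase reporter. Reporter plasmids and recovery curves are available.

The primary comparison will be between the untagged stop allele and an allele that makes no peptide. Existing data cannot establish loss of function. The blot misses products ending before FLAG, and the tag lengthens the fragment by over a third, which could disable an otherwise fully active peptide. Support for this possibility comes from one plasmid-expressed protein, and its frequency is unknown.

1. We will list all possible products, including the 21-residue peptide and proteins initiated at downstream in-frame starts.
2. We will build a null that makes none of them. We prefer a stop at codon 2, because nearly identical transcripts help separate peptide effects from RNA effects. If downstream initiation is possible, we will remove all in-frame starts or delete the coding region while sparing overlapping genes. We will confirm full segregation.
3. We will assay wild type, the exact codon 22 allele with nothing fused to its peptide, the null and an empty control side by side, normalizing luminescence to cell density.
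4. Provided wild type and null clearly differ, we will calculate retained activity as (null − mutant)/(null − wild type). A value near zero will support loss of inhibition. A value near or above one will indicate retention.
5. We will interpret the FLAG fragment only if it behaves like an otherwise identical untagged construct. A visible band, a different tag or a tag at the other end will not substitute.
6. We will measure recovery in the null alongside wild type and the stop mutant. If only the null is defective, we will test whether the untagged fragment rescues it. If the null also recovers normally, we will call the protein dispensable under these conditions.

Interim reports will state that truncation at codon 22 caused no detectable recovery defect, that the remaining peptide may be active, and that the requirement is unresolved.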